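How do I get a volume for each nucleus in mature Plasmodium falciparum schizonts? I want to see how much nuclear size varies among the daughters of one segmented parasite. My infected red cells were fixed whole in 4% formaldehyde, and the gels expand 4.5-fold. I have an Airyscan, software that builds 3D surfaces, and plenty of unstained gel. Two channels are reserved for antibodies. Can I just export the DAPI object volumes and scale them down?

Scaling is the easy part. The larger risk is that closely packed nuclei fuse under a DAPI threshold, so that a pair looks like one nucleus of about twice the size and inflates your variation. You can help separate them by staining their envelopes and subtracting that signal.

Use DyLight 488 NHS ester, and put 3% BSA in the dye solution itself. That makes it outline nuclear, parasite and red cell membranes. People tend to leave BSA out because it carries competing amines, but in plain PBS the dye picks out rhoptries and other protein-dense structures, even in a blocked gel.

1. Move your expanded gels back into PBS and block with 3% BSA for half an hour.
2. Incubate with your primaries and wash.
3. Combine the ester at 10 µg/mL with DAPI and the secondaries in 3% BSA/PBS. Keep the antibodies out of the green channel.
4. Stain for 2.5 hours on a gentle shaker, in the dark at room temperature.
5. Wash in PBS with Tween-20 for 10 minutes, three times, and expand again in water.
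6. Acquire stacks with planes 0.2–0.3 µm apart, saving the diluent in the metadata.
7. Create a channel equal to DAPI minus NHS, and build surfaces from it using automatic thresholding.
8. Inspect the objects for joined neighbours and split nuclei.
9. Divide each volume by the cube of your measured linear expansion factor. For 4.5, that is about 91. Alternatively, report the values as expanded volumes.

Describe the results as DNA-based volumes, since the surfaces still come from DAPI.

The approach has been shown for your parasite stage, but the evidence is narrow, the gain unmeasured and the mechanism unknown. Start by staining two pieces of one gel, with and without BSA in the dye. Look for nuclear rims in single planes, and make sure subtraction does not eat into the nuclei, which would bias your volumes downward.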